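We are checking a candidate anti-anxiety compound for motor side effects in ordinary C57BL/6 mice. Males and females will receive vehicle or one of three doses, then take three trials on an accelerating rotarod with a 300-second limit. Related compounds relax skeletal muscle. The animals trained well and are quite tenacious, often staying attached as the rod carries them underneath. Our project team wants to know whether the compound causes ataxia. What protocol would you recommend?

Measure that tenacity separately from walking. A relaxant could leave stepping intact while making mice release the rod sooner. Fall times alone would then suggest ataxia, while a rule that stops the trial at the first ride around could miss a real side effect.

Film the sessions and leave each mouse on until it drops or reaches 300 seconds. Have a scorer who is blind to dose note the first complete passive rotation, the number of rotations and the finishing time. Walking time runs to that first rotation, or to the finish if there is none. Subtract it from the finishing time to get remaining time.

Model all three times and the counts by dose and sex, treating trials as repeated measures. Add a faster ramp if many trials reach the limit.

If dosing shortens walking, the result is compatible with ataxia, although sedation can also do this. If it mainly cuts remaining time and rotations, report reduced holding on, and test grip strength before attributing it to muscle relaxation. Describe walking as spared only at doses where its confidence interval excludes an important impairment.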